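Rate rules for strand displacement tell a chemist how long to wait while one DNA strand pushes another off its partner. When that partner is peptide nucleic acid, a synthetic mimic, the rules overstate speed roughly tenfold or more, probably in part because stronger pairs must be broken.

Moisture rules for earthworm tests specify a percentage of the water a soil can hold. The percentage suits artificial soil, but can leave worms short of water in natural soils, whose fine pores grip it tightly. Each rule silently credits a new material with the properties of the old one.

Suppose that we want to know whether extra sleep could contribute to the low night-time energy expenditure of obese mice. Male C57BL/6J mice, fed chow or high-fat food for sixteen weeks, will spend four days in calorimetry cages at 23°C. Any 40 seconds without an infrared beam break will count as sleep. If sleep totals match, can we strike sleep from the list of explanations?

Here too, a conversion is being taken beyond the class that justified it, where it is liable to conceal what is different. Lean mice correspond to ordinary DNA and artificial soil, and obese mice to the unfamiliar materials. By EEG, obese mice sleep one to two hours more each day, notably at night, yet beam scoring can return equal totals. We would discard an explanation without having tested it.

Unlike a reaction's waiting time, the cutoff has no known replacement value: 20, 30 and 50 seconds also fail to match EEG. Matching totals therefore permit no conclusion about sleep. Report the beam counts as locomotor activity in each light phase, and record EEG/EMG alongside calorimetry before assigning energy use to sleep or waking.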